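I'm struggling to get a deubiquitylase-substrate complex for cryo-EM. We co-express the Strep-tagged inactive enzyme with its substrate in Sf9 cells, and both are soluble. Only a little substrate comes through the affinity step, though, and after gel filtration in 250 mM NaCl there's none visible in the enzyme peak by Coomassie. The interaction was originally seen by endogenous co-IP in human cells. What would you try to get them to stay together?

I'd suspect a weak interaction that falls apart on dilution, possibly because Sf9 cells don't supply a modification or partner. First mix the separately purified proteins at 5 to 10 µM and do quick pulldowns at 75, 150 and 250 mM NaCl. Include wild-type enzyme, since that's what bound in the original co-IP. Alongside, test substrate from human cells, untreated or treated with phosphatase or USP2, and detect by western blot.

1. If lower salt helps, use HEPES pH 7.5, 100 mM NaCl and 0.5 mM TCEP. Mix at 10 to 20 µM with twofold excess substrate and freeze directly. Alternatively, crosslink with 0.5 to 1 mM BS3 for 30 minutes and quench with Tris before gel filtration, or use GraFix.
2. If USP2 abolishes binding, you need ubiquitylated substrate, made with its E3 or chemically.
3. If wild type binds better, check your mutation, because Cys-to-Ala enzymes can bind free ubiquitin tightly and may purify already blocked. Blot your preparation for mono- and di-ubiquitin. Use wild type if binding doesn't need ubiquitin on the substrate, and otherwise compare Cys-to-Ser.
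4. If phosphatase abolishes binding, phosphorylate the substrate in vitro or co-express in Expi293 cells.
5. If only human material binds, regardless of treatment, look for a bridging partner by IP-MS and co-express it. Co-IP doesn't establish direct binding.

My fallback would be substrate carrying a ubiquitin-dehydroalanine probe, which traps the enzyme covalently and needs the catalytic cysteine intact. Check crosslinked or trapped material by mass photometry before making grids.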